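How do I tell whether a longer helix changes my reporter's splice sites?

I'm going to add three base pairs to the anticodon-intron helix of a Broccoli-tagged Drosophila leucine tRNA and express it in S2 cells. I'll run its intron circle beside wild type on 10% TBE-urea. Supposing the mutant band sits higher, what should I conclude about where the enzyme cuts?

Sequence both junctions before concluding anything about the cuts. In this reporter, a helix extension of two A-U pairs slows the circle yet leaves the junction unchanged, and the reason isn't known. Your extension might do likewise or might really move a cut.

Start by predicting both circles with the original cuts, remembering that bases inserted within the intron add length anyway. Make cDNA from both samples and amplify across the junction with divergent primers. A ladder with steps of one circle length supports circularity. Align each junction sequence to its own precursor. Extra exon bases or absent intron bases reveal a changed boundary.

Expect a doublet even from wild type. To say that both bands share a junction you must test each, and separate excision and sequencing is the first thing to try. Agreement could still come from carry-over or a nicked circle.

Until the reads arrive, write only that migration differs for an undetermined reason. Claim a moved cut only if the alignment shows one.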